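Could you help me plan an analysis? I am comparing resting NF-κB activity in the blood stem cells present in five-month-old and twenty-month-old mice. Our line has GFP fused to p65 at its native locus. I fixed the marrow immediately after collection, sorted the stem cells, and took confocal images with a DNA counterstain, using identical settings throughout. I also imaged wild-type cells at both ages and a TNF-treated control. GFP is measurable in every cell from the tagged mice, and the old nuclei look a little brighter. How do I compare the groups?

Measure the nuclear-to-cytoplasmic GFP ratio in every cell, and compare the ages using one summary value per mouse. That standard translocation analysis suits your experiment.

GFP needs more caution when it is made from an NF-κB-responsive promoter and scored as positive or negative. In aging stem cells, that percentage can decline while basal signaling climbs. The suspected causes are activity too faint to register and strongly activated cells differentiating away. With such a line, I would ask for endogenous readouts, a stimulation test and replating of sorted cells.

Your GFP is attached to endogenous p65, so you already observe the transcription factor itself at the moment of fixation. No cell has to accumulate GFP above a cutoff while remaining a stem cell, and every resident cell you image contributes a value. Go ahead as follows.

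1. Code the image files so that you cannot tell the ages during analysis.
2. Outline each nucleus from the DNA stain and define the cytoplasm around it. Inspect the masks, since these cells have a thin cytoplasmic rim. Exclude damaged, overlapping or unfocused cells by fixed rules.
3. Estimate background in both compartments from wild-type cells of the same age, and subtract it.
4. Divide corrected mean nuclear intensity by corrected mean cytoplasmic intensity. This keeps a general increase in p65 abundance from being mistaken for nuclear entry.
5. Confirm that your TNF control gives a higher ratio with the same processing.
6. Take the median ratio for each animal, plot those medians, and estimate the age difference with a confidence interval.

If the old animals have reliably higher ratios, report greater basal nuclear localization of p65 in their stem cells, consistent with increased resting NF-κB activity.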